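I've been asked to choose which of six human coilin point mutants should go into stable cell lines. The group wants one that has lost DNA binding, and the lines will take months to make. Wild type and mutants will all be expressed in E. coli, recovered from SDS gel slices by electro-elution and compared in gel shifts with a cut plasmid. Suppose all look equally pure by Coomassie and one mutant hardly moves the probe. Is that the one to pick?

I can't pick it on that evidence. Coomassie tells me about protein, and human coilin comes through SDS and electro-elution with bacterial RNA and DNA still in the sample. The RNA reduces its shift. My apparent loss-of-binding mutant might therefore bind perfectly well once the RNA is gone, and we would spend months on the wrong cells.

What I need most is a pair of samples from each of the seven stocks. One gets RNase before it meets the plasmid, and its partner gets the same incubation without enzyme. For every 500 ng of protein I'll begin with 0.5 units of RNase A plus 20 units of RNase T1, at 37°C for 30 minutes, and adjust from there. Each pair will run in neighbouring lanes with the same probe.

Two things could fool me in the other direction. RNase A can bind DNA itself, so one lane gets just enzymes and plasmid. Co-purified DNA outlasts RNase and could pass for a complex, so each digested protein also gets a lane without plasmid.

Next I have to qualify every negative, because with some proteins digestion is incomplete or causes precipitation. I'll check that each treated mutant is still dissolved and shows no RNA on stained agarose. After clearing away digestion products, I'll look for an A260/280 of roughly 0.5–0.7, bearing in mind that residual DNA raises it too.

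For a mutant that fails these checks, I can try anion exchange, or alternatively wash it on a column with 4–8 M urea and refold it. Those approaches remove most RNA from certain other proteins, though I can't count on them to bring DNA binding back. The new material would face the same checks.

I'll nominate a mutant only if it is soluble, free of RNA and still shifts poorly beside wild type handled the same way.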